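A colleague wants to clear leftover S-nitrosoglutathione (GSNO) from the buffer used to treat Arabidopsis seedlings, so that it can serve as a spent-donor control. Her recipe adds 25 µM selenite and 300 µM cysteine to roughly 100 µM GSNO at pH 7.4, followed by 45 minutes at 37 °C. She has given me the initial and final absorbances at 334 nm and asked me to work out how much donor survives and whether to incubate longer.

I cannot get surviving GSNO from these two numbers. With this much selenite and cysteine, the donor could be gone in five minutes or so, after which secondary products bring the absorbance back up and hold it there. I might report half remaining when none does. Subtracting A500 would not rescue the calculation, and neither would waiting longer.

I need to see the dip. I will scan her buffer first, add selenite and then cysteine, and record spectra every half minute for 30 minutes. From A = A334 − A500, I will calculate the fraction cleared as (A_start − A_min)/A_start and note the time. If there is a rebound, at least that fraction has gone. I will also check that the 334 nm band vanishes and whether raw A480 climbs.

Seedlings may release substances that absorb or change the rate, so I cannot assume clean-buffer timings. I will run seedling buffer without GSNO through the same treatment to see the background, without assuming that its product signal is subtractable.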